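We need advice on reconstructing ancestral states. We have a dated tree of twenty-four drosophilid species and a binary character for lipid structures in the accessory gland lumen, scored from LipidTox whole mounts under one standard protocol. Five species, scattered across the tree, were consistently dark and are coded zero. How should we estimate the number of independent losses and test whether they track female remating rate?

Most people would fit a gain and loss model straight away, but it would treat your five zeros as established. An intact gland can exclude dye in one species while its relatives stain, even with a uniform protocol. Each isolated false zero can then add a loss that never happened.

First, recode all five as unknown. Then fix new glands, cut the epithelium, and apply LipidTox at 1:50 in PBS for an hour. This matters more than your choice of model. Image retained secretion close to the cut, with a cut positive species as a control for damage. Support this with differential interference contrast (DIC) and with LysoTracker Deep Red, at 1:100 for an hour, on further opened glands.

Assign a one wherever luminal structures stain for neutral lipid. Restore a zero only where both dyes fail on exposed contents and DIC finds nothing like the structures in positive species. Enter untested or conflicting species as missing, and then run your reconstruction and remating analysis.

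How often dye exclusion occurs is poorly known, so you cannot apply a standard correction. Check each species directly.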